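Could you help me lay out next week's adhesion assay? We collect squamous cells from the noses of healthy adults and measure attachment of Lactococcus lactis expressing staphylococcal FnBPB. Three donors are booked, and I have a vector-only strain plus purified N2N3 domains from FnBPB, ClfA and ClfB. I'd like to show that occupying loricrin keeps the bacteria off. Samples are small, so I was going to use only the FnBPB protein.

Save enough cells for ClfB, because that treatment is the most informative. It occupies loricrin without coating the cells in FnBPB, an adhesin involved in biofilm accumulation. FnBPB's own domain can leave attachment undiminished and produce aggregates even when no zinc is added, possibly by linking to bacterial FnBPB. Used alone, it could make you dismiss a real ligand.

Divide every donor's cells four ways, for buffer and 6 µM of each domain. ClfA serves as the nonbinding control. Allow 40 minutes at room temperature, wash, then incubate with lactococci for an hour at 37 °C. Include vector-only bacteria to establish background.

On coded slides, score total and clustered bacteria on ten or more cells per treatment. Express each treatment's mean as a percentage of that donor's buffer mean.

If ClfB lowers attachment and ClfA does not, you have support for overlapping ligands, which could include keratin as well as loricrin. If a blocker changes neither totals nor clustering, verify its activity and titrate it. The evidence is narrow and comes from skin, so pilot this on nasal cells first.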